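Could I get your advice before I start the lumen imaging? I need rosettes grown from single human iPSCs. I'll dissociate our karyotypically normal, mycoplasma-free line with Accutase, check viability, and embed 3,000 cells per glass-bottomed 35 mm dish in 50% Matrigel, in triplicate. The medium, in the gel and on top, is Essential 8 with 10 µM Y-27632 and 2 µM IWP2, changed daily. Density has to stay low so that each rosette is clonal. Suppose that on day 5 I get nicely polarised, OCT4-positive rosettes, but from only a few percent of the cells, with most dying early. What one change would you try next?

Since your survivors polarise and keep OCT4, the matrix and medium can evidently support the rosettes you want. The loss comes while the cells are still alone, so I'd look at what an isolated cell experiences in the first day or two.

Accutase can leave damage that a viability dye misses, but it is a gentle choice, and Y-27632 is already in both gel and overlay to counter dissociation-induced death. Prolonged ROCK inhibition also alters apical contractility, which matters for interpreting lumen shape but doesn't explain early dying. Softer Matrigel is unlikely to help much either, as 50% supplies plenty of laminin and diluting it would let more cells sink to the glass.

IWP2 deserves a closer look, because in preventing Wnt-driven differentiation it also blocks any helpful Wnt the cells would secrete. However, primed human iPSCs generally self-renew well under Porcupine inhibition, and so few cells would accumulate little Wnt anyway. Removing it could cost you uniform pluripotency for an uncertain gain.

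That leaves Essential 8 and the daily feeding. This medium has no albumin, which dense cultures tolerate because they condition their surroundings. Your 3,000 cells can barely do that, and each change discards what they have released while renewing their exposure to fresh medium's oxidants. They have little to buffer peroxides or trace toxicants, or to carry lipids, just when they are most fragile. Raising density would compensate, but would sacrifice clonality.

I'd add about 0.5% cell-culture-grade albumin to the medium, both in the gel and on top, from the moment of embedding. I'm moderately confident it will raise your yield, though not all labs find that albumin helps, and single cells will still suffer substantial losses. Run it beside the current recipe from the same cell suspension, scoring rosettes per cell seeded. Albumin can bind hydrophobic compounds and so may weaken the IWP2, so confirm that the extra rosettes are still uniformly OCT4-positive on day 5.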